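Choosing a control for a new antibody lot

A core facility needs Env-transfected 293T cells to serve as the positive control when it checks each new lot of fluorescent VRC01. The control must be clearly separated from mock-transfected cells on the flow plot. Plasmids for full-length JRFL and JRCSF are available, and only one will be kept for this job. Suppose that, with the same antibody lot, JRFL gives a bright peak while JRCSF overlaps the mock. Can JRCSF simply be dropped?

Yes, it can. The requirement is bright VRC01 staining, and JRCSF does not meet it.

Dropping a dim Env is a mistake when the dimness is taken as evidence of poor cleavage or expression. On transfected 293T cells, JRCSF expresses well and behaves as efficiently cleaved while barely staining with VRC01, an antibody that neutralizes its pseudovirus. Someone selecting cleaved Envs should therefore keep it and weigh PGT151 and F105 binding separately against a marker such as 2G12.

Here, the cleavage state has no bearing on the choice. A control that overlaps the mock cannot distinguish a good antibody lot from a failed one, however well its Env is processed. The bright JRFL peak already shows that the current lot works, so no further antibodies are needed.

Prepare JRFL-transfected and mock-transfected cells, stain both with the old and new lots at the same concentration, and compare the separation at fixed instrument settings. Record JRCSF as too dim with VRC01 for this purpose, and adopt JRFL as the control.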